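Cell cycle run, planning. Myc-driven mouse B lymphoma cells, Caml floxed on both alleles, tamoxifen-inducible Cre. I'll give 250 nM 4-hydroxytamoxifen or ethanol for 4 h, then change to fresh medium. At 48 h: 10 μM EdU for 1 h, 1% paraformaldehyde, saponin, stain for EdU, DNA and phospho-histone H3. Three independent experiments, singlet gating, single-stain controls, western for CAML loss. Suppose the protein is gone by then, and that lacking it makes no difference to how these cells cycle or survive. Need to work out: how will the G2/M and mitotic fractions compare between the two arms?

If losing CAML changes nothing, any difference must come from the induction itself. Only the treated arm sees 4-hydroxytamoxifen and active Cre, so could either hold cells in G2/M?

Direct drug toxicity generally needs micromolar levels, and 250 nM for 4 h is well below that. Cre is the more credible candidate, since it can cut cryptic loxP-like sites and trigger a G2 checkpoint, and Myc-driven cells are sensitive to DNA damage. That is mainly a problem with strong or sustained activation, though. Here a short pulse is followed by 44 h in fresh medium, roughly two to three cycles, during which nuclear Cre declines and most damaged cells should recover or die and be outgrown. Sensitivity varies between lines, but a sizeable arrest persisting at harvest is unlikely.

I therefore expect the G2/M fraction (4N, EdU-negative) and the mitotic fraction (4N, phospho-H3-positive, roughly a few percent) to be about the same in both arms, within the scatter of the three experiments.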